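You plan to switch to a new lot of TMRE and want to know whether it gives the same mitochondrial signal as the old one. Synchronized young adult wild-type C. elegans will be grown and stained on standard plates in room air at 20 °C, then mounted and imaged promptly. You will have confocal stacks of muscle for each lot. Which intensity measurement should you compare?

**Assessment.** Compare the usual background-subtracted mitochondrial intensity. TMRE needs extra care after severe hypoxia, when worms develop stained puncta that, in muscle, nearly all coincide with mitochondrial protein aggregates. It is unknown whether that staining reflects potential, so those experiments call for counting puncta and, where they are common, comparing results with and without them.

Your animals are young wild-type adults kept in room air. Puncta are few under those conditions, and neither group receives the exposure that makes them common. Whatever causes them to hold dye, they give you no reason to alter this comparison.

**Action.** Stain both groups side by side, with matching dye concentration and staining time. Keep laser power, gain and imaging depth the same, and avoid saturated pixels. Outline the mitochondria by your normal rule, subtract background, and calculate a mean for each animal. Compare the lots across independent preparations.

**Decision.** Accept or reject the new lot on that ordinary comparison. You do not need a puncta mask or an uncoupler test of puncta.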